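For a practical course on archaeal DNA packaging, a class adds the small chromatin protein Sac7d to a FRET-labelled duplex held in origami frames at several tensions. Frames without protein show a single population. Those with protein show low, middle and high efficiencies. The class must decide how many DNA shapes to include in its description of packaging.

**Do three populations establish three shapes?** No. One could be background that arises only when protein and frame are both present.

**How can the class tell?** They should test the identical labelled duplex with Sac7d but no frame. Absence there, combined with persistence on frames across tensions (including zero), sequences and proteins, supports background. Position alone does not.

**How is such background handled?** They should give it a Gaussian of constant area, estimated from normalised histograms with distinct outer peaks, and exclude it when counting shapes and calculating their shares.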